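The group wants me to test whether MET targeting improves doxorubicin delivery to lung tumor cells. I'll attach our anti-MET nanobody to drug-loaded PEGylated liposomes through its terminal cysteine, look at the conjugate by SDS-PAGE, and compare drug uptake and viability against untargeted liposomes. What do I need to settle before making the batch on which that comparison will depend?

I need a well-defined conjugate before I interpret delivery. The obvious recipe, 15 minutes in room-temperature TCEP and then 8 mol% maleimide, can leave some nanobody running too heavy. My best guess is that its structural disulfide opens and takes on more PEG-lipids.

Above all, I'll keep reduction brief, with a 200-fold molar excess of TCEP for 5 minutes at room temperature before desalting. Fifteen minutes on ice is my alternative. The vesicles will contain 4 mol% maleimide-PEG-DSPE and 4 mol% methoxy-PEG-DSPE, since that blend looks closer to giving one anchor each.

Is this sure to work? No. Milder reduction does lessen the heavy band, but that knowledge extends to one nanobody and to gels without densitometry. I can't promise uniformly single attachment or better binding.

I'll therefore couple a mild and a harsh preparation to one lot of liposomes and compare them with free nanobody on a gel. If the harsh one has proportionally more heavy conjugate, I'll make the doxorubicin batch with the lightest reduction that retains good coupling.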